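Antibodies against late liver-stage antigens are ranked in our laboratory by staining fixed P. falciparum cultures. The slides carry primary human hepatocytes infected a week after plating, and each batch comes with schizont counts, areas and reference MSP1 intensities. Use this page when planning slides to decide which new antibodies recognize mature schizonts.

1. Choose the medium by parasite staining, because underdeveloped schizonts can make good antibodies look negative.

2. Avoid assuming that the five-compound differentiation cocktail will serve. It supports schizont number and size poorly, despite containing three individually helpful inhibitors.

3. Supplement serum-free Williams' E plus B27 with either 0.5 µM IWP2 or 10 µM SB431542, since each improves MSP1.

4. Combine additives only if the combination outdoes both the base and its best member with matched cells and sporozoites. Smaller combinations are untested, and separate benefits may vanish on mixing.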